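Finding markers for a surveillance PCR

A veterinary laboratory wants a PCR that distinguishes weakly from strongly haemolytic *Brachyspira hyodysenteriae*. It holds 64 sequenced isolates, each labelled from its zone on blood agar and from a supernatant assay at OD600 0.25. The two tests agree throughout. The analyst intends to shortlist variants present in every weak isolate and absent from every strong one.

Verify the labels before filtering. Some strains look weak in both tests yet become fully haemolytic in denser cultures, and one such isolate can eliminate a useful marker. Assay supernatants at OD600 0.25 and 0.55 beside density-matched strong and weak controls, starting with candidates outside the main weak lineage. Keep the weak label only for those clearly below the strong reference both times. Label those that catch up as strong but density dependent, and run the filter with and without them. Because 0.55 is only a working value, sample later if activity is still rising.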